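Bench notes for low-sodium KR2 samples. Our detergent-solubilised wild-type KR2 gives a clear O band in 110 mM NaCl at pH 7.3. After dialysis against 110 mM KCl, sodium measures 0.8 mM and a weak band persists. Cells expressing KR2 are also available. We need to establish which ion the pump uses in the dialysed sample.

1. Dialyse another aliquot into 0.8 mM sodium plus N-methyl-D-glucamine (NMG), matching pH and ionic strength. This control matters most. KR2 does not transport NMG but weakly pumps potassium, so treating KCl as a blank overcredits sodium or protons.
2. Compare O in all three samples. Expect almost none in NMG, and provisionally assign the excess in KCl to potassium, because residual sodium is identical.
3. Titrate potassium at fixed sodium and ionic strength. Other labs' findings are mixed and a general salt effect remains possible, so verify that the band grows.
4. Record whole-cell currents with each cation mixture in the pipette, since KR2 takes its substrate from inside.
5. Fit two exponentials to the light-off decay. From their amplitudes and time constants, calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, added substrate should shorten τ and raise stationary current.
6. Assess protons by varying pipette pH from 6 to 9 at low sodium, with a known proton pump as a control. Missing O proves nothing here, because O can change while transport does not. Unchanged current argues against protons, although very high-affinity transport remains possible.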